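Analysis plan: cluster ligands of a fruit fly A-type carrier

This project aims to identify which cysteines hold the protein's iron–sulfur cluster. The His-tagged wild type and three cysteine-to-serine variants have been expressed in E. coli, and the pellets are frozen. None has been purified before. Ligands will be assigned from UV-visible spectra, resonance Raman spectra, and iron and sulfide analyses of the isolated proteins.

The customary first move would be to purify everything in a glovebox. However, mouse ISCA1 can precipitate there while staying soluble and loaded in air, whereas ISCA2 does well anaerobically. Air has its own risk: it can change cluster type or move a cluster to other cysteines with little change in iron content, which would invalidate our assignments. Reports conflict, so we will test our wild type first.

1. We will divide one pellet and purify the halves with and without air in identical buffers.
2. We will compare UV-visible spectra before yields, using resonance Raman to resolve doubts. Differing spectra will make anaerobic purification the default.
3. With matching spectra, the larger cluster recovery will decide. Assuming one [2Fe–2S] per dimer, this is half the moles of soluble monomer multiplied by the lesser of iron and sulfide per monomer.
4. If only air succeeds, we will compare Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cells. This identifies the cluster type in E. coli, so native ligand assignments will remain provisional.

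Variants will then be checked likewise, and any transfer assays will be anaerobic.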